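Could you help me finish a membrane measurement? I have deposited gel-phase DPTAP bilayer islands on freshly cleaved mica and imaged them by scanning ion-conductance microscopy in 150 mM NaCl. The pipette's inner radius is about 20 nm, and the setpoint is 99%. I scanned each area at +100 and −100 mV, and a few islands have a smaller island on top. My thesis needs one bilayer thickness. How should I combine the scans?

Measure from the top of a lower island to the top of the island stacked on it. Those surfaces share one charge, so the pipette's stopping distance cancels.

Don't average the island-to-mica heights. The stopping distance is largest near zero charge and decreases with either sign, so an error survives averaging. Their difference instead gives charge contrast, approximately 5.8 × [h(−100) − h(+100)] mC/m² with heights in nm.

Check that your stacked step vanishes when you subtract the aligned scans. For height above the mica itself, use atomic force microscopy at about 100 pN.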